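To find where proteins touch RNA, researchers crosslink the two, digest them, and search mass spectra for peptides carrying a scrap of RNA. The digestion should leave one phosphate per nucleotide, so that is what the software is told to seek. Yet the commonest scrap can carry two, and it goes unreported.

Any count that depends on recognition covers only the versions recognised. Consider a problem in plant breeding.

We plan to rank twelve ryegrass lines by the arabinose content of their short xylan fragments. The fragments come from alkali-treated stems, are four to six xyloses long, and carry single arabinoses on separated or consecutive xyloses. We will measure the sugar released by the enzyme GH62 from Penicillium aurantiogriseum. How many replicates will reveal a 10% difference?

Here too, one selective tool must supply a total for several forms, and whatever it overlooks will be scored as absent. The enzyme corresponds to the search list, and closely packed arabinoses to the unlisted scrap. A line that clusters its arabinose could look poor in it, however many replicates we ran.

An enzyme cannot be edited like a list, so we need a second one. This GH62 can leave an arabinose attached when the next xylose bears arabinose or methylglucuronic acid, even after 24 hours at 2 μM, while a GH51 enzyme removes it. Results differ among laboratories, so first try both on known isolated and adjacent structures. Then digest separate aliquots of each line with each enzyme. If GH51 releases more, and its products migrate with unbranched standards, rank the lines on that measurement and calculate replication from its variance.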